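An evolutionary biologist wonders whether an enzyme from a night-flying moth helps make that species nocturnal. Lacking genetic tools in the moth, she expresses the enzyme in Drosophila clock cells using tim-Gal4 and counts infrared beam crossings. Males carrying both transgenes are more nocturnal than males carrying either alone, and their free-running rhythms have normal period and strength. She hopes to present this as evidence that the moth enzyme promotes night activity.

Question 1. Why do these data fall short of her conclusion?

Answer. The experimental flies differ from the controls in two ways: they contain the moth enzyme, and they bear the burden of making a Gal4-driven protein. With tim-Gal4, proteins unconnected to behavior can alter the day/night balance while sparing period and rhythm strength. Her entire result might therefore appear with a bacterial protein instead. No number of single-transgene controls can settle this, so specificity is unresolved.

Question 2. What experiment should she run?

Answer. She should use tim-Gal4 to express two unrelated proteins, such as β-galactosidase and luciferase, in parallel with the moth enzyme and a catalytic mutant. The lines should share background and copy number, and ideally vector and insertion site. The outcrossed driver and four outcrossed UAS lines complete a set of nine genotypes. She should monitor roughly 32 flies per genotype simultaneously, through five light-dark days and four or more dark days. Each fly's mean day activity (D) and night activity (N) give the index (D − N)/(D + N). She should examine the index, D and N under each lighting condition separately.

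Question 3. How should she decide what the results mean?

Answer. She first compares each unrelated protein with its parents to learn the artifact's direction and size. She must measure these herself, because the evidence covers only males with this driver and the mechanism is untested.

The main test, an ANOVA with Tukey's comparisons, sets the moth enzyme against both unrelated proteins and its own parents. Specificity requires consistent differences from all of them that the UAS-only lines do not explain. If the unrelated proteins make flies similarly nocturnal, she has no evidence of a specific effect.

To implicate catalysis, she also needs a difference from the mutant at similar protein levels. The mutant alone is an inadequate control, since residual activity, binding or expression burden could each give a shared phenotype.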